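A preparation step can do more than its assigned job, leaving unintended forms that get accepted as the intended one.

Consider attaching a dye to a protein's single cysteine. If that site is blocked by a disulfide bond, long incubation puts the dye on amines instead. The protein still glows and can still respond in binding assays, so the wrong product looks like success.

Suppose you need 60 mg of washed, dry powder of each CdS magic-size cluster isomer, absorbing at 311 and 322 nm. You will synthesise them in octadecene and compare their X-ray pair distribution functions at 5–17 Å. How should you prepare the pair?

**Match the parts**

| Protein | Clusters |
|---|---|
| Long dye incubation | Washing and drying |
| Dye on amines | Larger particles or the other isomer |
| A convincing glow | A convincing scattering pattern |

**Predict.** Larger particles would add spurious order, while isomer switching would shrink the difference you seek. Only the pattern carries over, so the protein cannot tell you the remedy.

**Learn this.** Oleate-capped clusters can partly turn into quantum dots when purified. Make the cadmium precursor with phenylacetic acid instead. Why this helps is unknown, and other laboratories report mixed results, so take spectra before washing, after each wash and after drying. Each peak should hold its position, without new absorption to the red.

Give each isomer its own controlled temperature for drying, storage and scanning. Powders can move from 322 to 311 nm at 15 °C and back at 50 °C, so one refrigerator cannot protect both. Scan promptly, then confirm each identity by absorption.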